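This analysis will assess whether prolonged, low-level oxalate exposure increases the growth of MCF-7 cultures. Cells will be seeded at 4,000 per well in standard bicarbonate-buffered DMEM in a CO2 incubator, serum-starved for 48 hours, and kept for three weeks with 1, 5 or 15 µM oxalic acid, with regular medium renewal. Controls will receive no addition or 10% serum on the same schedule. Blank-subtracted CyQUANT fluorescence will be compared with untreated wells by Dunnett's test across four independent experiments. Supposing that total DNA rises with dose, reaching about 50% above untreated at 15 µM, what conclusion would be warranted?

Let's list what a treated well has that an untreated well lacks. Besides oxalate, it receives protons, so could we be seeing an effect of acidity? At the top dose we add at most 30 µM of acid equivalents to roughly 44 mM bicarbonate under controlled CO2. That shifts pH by about a thousandth of a unit or less, whereas we would need something like a tenth to expect altered growth. Renewing the medium prevents accumulation, so we can dismiss this.

Next, does the fluorescence mean the same thing in both wells? The medium is removed before the usual CyQUANT assay, and residual micromolar oxalate has no plausible route to brightening the dye by half. DNA per cell could differ, though, if treatment moves starved cells into S or G2. To explain the whole rise, we would need the equivalent of half an initially G1 population sitting with doubled DNA and never dividing. A modest contribution is possible, but extra cells are much the likelier explanation after three weeks. Starvation, evaporation and medium changes are shared, so we have no particular reason to expect them to track dose.

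Provided Dunnett's test supports the difference, we can conclude that prolonged low-micromolar oxalate increases the net growth of MCF-7 cultures dose-dependently under these conditions, with about 50% more DNA at 15 µM. That endpoint includes both division and survival. If we later want to say which changed, EdU incorporation and a cell-death measurement would separate them.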